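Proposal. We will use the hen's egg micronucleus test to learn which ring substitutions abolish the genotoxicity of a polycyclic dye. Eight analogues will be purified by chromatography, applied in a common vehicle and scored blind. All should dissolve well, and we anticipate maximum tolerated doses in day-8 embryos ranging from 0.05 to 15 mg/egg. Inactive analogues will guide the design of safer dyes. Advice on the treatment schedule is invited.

Review. The analogues will be compared at ceilings that differ several hundredfold, each imposed by a property other than the one under study. In such a comparison, a rise in lethality can masquerade as a loss of activity, because it removes the doses at which activity would show. A substitution that merely makes the dye deadlier to embryos could appear to abolish its genotoxicity, and you would build it into the next generation of dyes.

I recommend a two-stage schedule. Give every analogue once on day 8, sample on day 11, and let clear positives stand. Treat as unresolved any negative with strong toxicity below 1 mg/egg, since that schedule misses even benzo[a]pyrene.

Retest those analogues with one dose on day 9. This choice is empirical: the older embryos can withstand roughly two to ten times as much, enough to uncover some missed genotoxins, but the evidence is narrow and the explanation unknown. A course of three daily doses is no replacement, having no established advantage for detection.

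Please budget for a second range-finder for each, extending beyond ten times its day-8 limit where solubility permits. Follow it with at least three doses up to the new limit, plus solvent and positive controls, and score 1,000 erythrocytes in each of six viable eggs per group, again on day 11.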